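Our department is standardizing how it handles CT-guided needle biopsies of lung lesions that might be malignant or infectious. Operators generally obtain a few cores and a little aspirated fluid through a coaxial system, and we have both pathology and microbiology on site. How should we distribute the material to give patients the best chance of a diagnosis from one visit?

The customary split sends cores to pathology and all fluid to microbiology, which wastes any tumor cells that only the fluid captured. Instead, finish coring and aspirate through the introducer just before it comes out. No further puncture is needed. Keep microbiology's portions unfixed, and always put the rest in formalin for a cell block. Accept malignancy from either specimen.

Although weaker alone, the block detects different cancers and may recover about half of those the cores miss. That estimate is uncertain, so track how many confirmed cancers only your blocks detect.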